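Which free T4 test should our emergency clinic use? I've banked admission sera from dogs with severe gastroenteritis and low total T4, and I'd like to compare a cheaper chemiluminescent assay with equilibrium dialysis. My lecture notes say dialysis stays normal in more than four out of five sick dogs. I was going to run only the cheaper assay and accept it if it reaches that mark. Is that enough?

No, run both. Your benchmark includes dogs with normal total T4, which flatters the test. In euthyroid dogs with low total T4, allow for dialysis being normal in anywhere from 41% to 97%. The evidence is sparse, laboratories differ for unknown reasons, and the range may not hold for you. Ask yours for its figures in that subgroup, matched for kit, reference interval and illness severity.

Confirm euthyroidism by retesting after recovery, two to four weeks after discharge, because low free T4 during illness doesn't prove hypothyroidism. Then test one admission aliquot per dog by both methods, in one laboratory after one thaw. Report each proportion normal with an exact binomial interval.

Next, report how often the classifications agree, alongside Bland-Altman limits, which are the mean difference ± 1.96 standard deviations of the differences. Methods can agree on average yet classify many individuals differently. Treat shortfalls smaller than the lower reference limit times the coefficient of variation there as borderline, and don't assume that dialysis wins every disagreement.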